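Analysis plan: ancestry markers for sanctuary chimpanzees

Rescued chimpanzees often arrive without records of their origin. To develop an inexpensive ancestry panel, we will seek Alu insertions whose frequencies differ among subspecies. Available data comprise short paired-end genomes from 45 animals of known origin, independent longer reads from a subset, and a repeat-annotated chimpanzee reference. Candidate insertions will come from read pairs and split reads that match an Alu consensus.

The usual first move is to exclude a short, fixed interval around every annotated Alu. That overlooks 7SL RNA loci, which resemble their Alu descendants but carry the class srpRNA. It also admits distant false calls from normal pairs in the tails of the fragment distribution. Either could waste places on the panel.

We will instead apply two masks. The first will span each 7SLRNA annotation plus 200 bp on either side and will apply to all candidates. The second will span each Alu plus one fragment length on either side, set from an upper percentile of our libraries. It will apply solely to calls lacking a uniquely anchored long split read, since split mapping is independent of fragment size and this mask conceals many true sites. Read-pair calls must also have at least two fragments on both flanks. Other repeat families will stay searchable.

Support for the exact widths is limited and comes from humans. We will adjust them to where candidate enrichment near each annotation fades, examining evidence types separately, and verify panel markers by PCR.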